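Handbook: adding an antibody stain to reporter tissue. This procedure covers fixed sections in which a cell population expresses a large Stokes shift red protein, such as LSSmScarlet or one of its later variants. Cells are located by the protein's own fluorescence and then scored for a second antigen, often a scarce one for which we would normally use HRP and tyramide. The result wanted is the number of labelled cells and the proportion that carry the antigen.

1. Plan the staining without a hydrogen peroxide block. HRP protocols usually start with one, and dropping from 3% to 0.3% looks cautious. However, 15 minutes in 0.3% at room temperature can erase the fluorescence entirely, even in variants that resist acid and denaturants.

2. Make a far-red fluorophore-conjugated secondary your first choice, because endogenous peroxidase then does not matter. Give sections three 5-minute PBS washes and an hour in 5% normal serum with 0.3% Triton X-100. Apply the primary, wash, apply the secondary, wash and mount.

3. If the antigen needs tyramide, find out whether endogenous peroxidase actually interferes. Develop a section with tyramide, omitting both the peroxide block and the HRP conjugate. Well-perfused tissue may show little background, because much of it comes from blood.

4. Test the amplification reaction too, and keep it short. Its buffer typically contains 0.0015–0.003% peroxide, and reporter survival at that dose is unknown.

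5. If background forces you to block, stop using native fluorescence from that point. Stain the reporter with a validated antibody raised in a different species from your other primary, and confirm that its epitope survives. Alternatively, photograph the reporter beforehand and register those images to the stained ones.

6. Before using the full series, image the same cells before and after the entire procedure at identical settings. Carry a buffer-only section alongside to reveal losses from handling and imaging. Calculate retention = (intensity after − background after) / (intensity before − background before).

7. Recount the cells, paying attention to the faintest. Partial loss removes weak expressers first, so a section can look convincing and still give a biased proportion.

The evidence covers few proteins and conditions, and it does not give a safe dose or the exact loss in fixed tissue. Treat the block as incompatible unless your own check shows otherwise.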